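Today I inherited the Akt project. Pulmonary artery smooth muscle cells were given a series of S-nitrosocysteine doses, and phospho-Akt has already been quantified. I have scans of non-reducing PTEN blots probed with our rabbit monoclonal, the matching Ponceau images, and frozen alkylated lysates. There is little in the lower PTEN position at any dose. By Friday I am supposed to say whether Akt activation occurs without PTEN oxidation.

Before saying yes, I need to see whether the upper band fades. S-nitrosocysteine can turn PTEN into something a monoclonal hardly detects. Lower/(lower + upper) would then stay small despite substantial oxidation, and I would wrongly rule PTEN out.

I'll divide each upper band by its Ponceau signal to get R, then compare phospho-Akt with **100 × (1 − R_dose/R_untreated)**. Dividing by summed PTEN would hide the very loss I'm looking for.

Fading might also mean degradation, so I need those lysates. I'll clear the excess alkylator and divide each, controls included, among vehicle, 20 mM ascorbate, and 20 mM DTT. After 30 minutes in the dark at 25°C, I'll add non-reducing sample buffer with 100 mM maleimide and run them side by side.

If DTT brings every dose to the same level, the protein was there all along. If ascorbate restores nothing yet works on a known S-nitrosothiol, I'll favor a disulfide.

This behavior is known from just one antibody in rat smooth muscle, so ours needs that check. Even matching dose curves won't prove that PTEN oxidation drives Akt.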